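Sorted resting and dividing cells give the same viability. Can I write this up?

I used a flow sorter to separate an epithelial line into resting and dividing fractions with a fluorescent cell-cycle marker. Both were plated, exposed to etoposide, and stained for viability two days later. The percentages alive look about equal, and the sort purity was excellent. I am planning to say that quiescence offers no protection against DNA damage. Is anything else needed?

Best answer: Purity at sorting does not last. DNA damage can drive most dividing cells into quiescence, where their better survival masks the difference you sought. Your result only shows that the sorted state predicts little.

Replate cells carrying a CDK2 reporter and film them through treatment. Compare survival among lineages that began quiescent, became quiescent, or kept cycling. Converters had to live long enough to convert, so also compare from a fixed later time. Then check whether p21-knockout cells, which lack spontaneous quiescence, fare worse than wild type, allowing for vehicle controls.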